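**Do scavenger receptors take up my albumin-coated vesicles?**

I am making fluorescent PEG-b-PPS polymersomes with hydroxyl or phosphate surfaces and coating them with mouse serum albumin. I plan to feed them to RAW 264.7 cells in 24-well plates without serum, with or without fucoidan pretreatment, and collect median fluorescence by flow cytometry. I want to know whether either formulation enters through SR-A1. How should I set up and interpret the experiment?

**Best answer**

The standard approach compares coated particles with and without fucoidan, but it assumes that fucoidan does nothing except block uptake. In serum-free RAW 264.7 cells, a high dose increases uptake of bare polymersomes with either of your surfaces. Nobody knows why. An unchanged coated signal therefore cannot exclude the receptor.

1. Split each formulation into bare and albumin-coated portions. Assign each portion to both fucoidan and vehicle, giving eight conditions, and add wells without particles.
2. Wash the cells and keep them in serum-free medium, so that serum proteins do not coat your bare controls.
3. Apply 2.5 mg/mL fucoidan or vehicle for 30 minutes at 37 °C.
4. Add the fluorescent particles for 2 hours at 37 °C, then wash, harvest and run the cells.
5. Subtract cell-only background from each median, and compare fucoidan with vehicle for each particle type.
6. Check viability and surface SR-A1 at that dose.

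Interpret each surface separately. If bare uptake goes up and coated uptake goes down, you have support for a coating-dependent, fucoidan-sensitive route. Expect this with your hydroxyl vesicles. If bare uptake goes up and coated uptake is level or higher, receptor involvement is unresolved. Expect an upward trend with your coated phosphate vesicles. A boost might be hiding blockade there, but that is unproven. If bare uptake does not move, there is no sign of this complication. If it drops, you cannot attribute inhibition to the albumin alone.

Do not just dilute the fucoidan to escape the increase. In this system, inhibition of coated particles appears at 2.5 mg/mL but not at 0.25 or 0.025 mg/mL. Any titration needs bare particles at every dose.

Run all eight conditions together, and name SR-A1 only if a receptor-specific test agrees, trying knockdown or a blocking antibody first.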